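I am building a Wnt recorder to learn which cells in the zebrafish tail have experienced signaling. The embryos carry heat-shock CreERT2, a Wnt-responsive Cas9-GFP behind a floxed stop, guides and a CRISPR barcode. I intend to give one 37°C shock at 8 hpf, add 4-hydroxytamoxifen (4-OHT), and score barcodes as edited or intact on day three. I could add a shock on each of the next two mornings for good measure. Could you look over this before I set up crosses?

Replace those two extra shocks with many short pulses. Although excision is permanent, each shock probably supplies CreERT2 too briefly to unlock many cells. Expect one shock to edit roughly a fifth of barcodes in responsive tissue, and three scattered shocks to add little. Cycling can reach about four fifths without noticeably harming survival.

1. Heat at 37°C for 35 minutes at 8 hpf, then incubate overnight in 10 µM 4-OHT at 28.5°C.
2. At 24 hpf, put each barcode carrier in a PCR tube with 100 µl of 10 µM 4-OHT in embryo medium.
3. With lid heating off, run 16 thermocycler cycles of 25 minutes at 37°C and 45 minutes at 28.5°C. Refresh the drug after cycle four.
4. Around 48 hpf, give four more hours of drug in dishes at 28.5°C, wash, and raise GFP-positive fish.

Deletions will be larger, so keep short amplicons. The evidence is thin and may not transfer to Wnt, so first sequence cycled, single-shock and drug-free cycled siblings, and follow survival through day six.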